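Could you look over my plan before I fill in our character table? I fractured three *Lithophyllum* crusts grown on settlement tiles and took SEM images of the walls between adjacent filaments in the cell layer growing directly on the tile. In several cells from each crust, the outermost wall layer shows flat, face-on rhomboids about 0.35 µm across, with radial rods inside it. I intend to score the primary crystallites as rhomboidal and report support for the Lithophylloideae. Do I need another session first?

No, you can score the images you have. Shape becomes misleading when it is read in the perithallus or epithallus, where rhomboidal plates can appear as irregular grains. Your cells grew directly on the tile, so they are hypothallus and that concern does not apply. Enter all three as rhomboidal, name the tissue, and report that the plates and radial rods support the Lithophylloideae, leaving species open. Results with this character differ between labs, so check your pictures against the same tissue in a sequenced reference as you write up.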